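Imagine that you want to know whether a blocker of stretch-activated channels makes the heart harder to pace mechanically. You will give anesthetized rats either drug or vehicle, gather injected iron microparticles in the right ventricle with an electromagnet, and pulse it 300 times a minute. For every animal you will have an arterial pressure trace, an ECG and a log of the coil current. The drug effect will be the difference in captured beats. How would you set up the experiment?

Most people would begin by leaving some current on between pulses, so that the iron stays put and there are more beats to compare. But hold a quarter of the pulse current, or allow gaps of only 40 ms, and you lose roughly ninety percent of your capture or more. Your vehicle group is now near zero, and even a powerful blocker has almost nothing to reduce.

You haven't run out of iron, because brief pulses with no baseline will pace that same heart without a new injection. The particles may need to back off and hit again, or the muscle may need relief from the load. We don't know.

So do it this way. Give 15 mg of 7.6 µm particles intravenously. Collect them for 30–60 seconds in a steady field of about 0.2 T, with a gradient of about 42 T/m, using whatever current your coil needs at that distance. Then change to square pulses, on for 40 ms and off for 160. Rise and fall times around 20 ms will do. Make sure the current really reaches zero, and choose a low-coercivity core so that no field lingers. Count synchronized beats from the pressure trace, since your pulses will distort the ECG.

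Expect most untreated rats to follow for only 4–20 seconds, probably because the particles wash away. That is the window in which you compare your groups.

What if you favor an intermediate gap? Its effect is an open question, so test it before involving the drug. Run it, then switch to the brief pulses on the same load. If capture rises, abandon your version. If neither works, check the load, the magnet's position and the field. Otherwise, fading has confounded the test, and you need separate, freshly loaded animals.

Without that support, give both groups the brief pulses, with the field fully off in between.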